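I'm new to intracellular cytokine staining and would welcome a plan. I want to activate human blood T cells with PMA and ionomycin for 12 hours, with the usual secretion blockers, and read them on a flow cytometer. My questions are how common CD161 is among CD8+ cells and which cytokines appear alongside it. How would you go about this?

Begin with a small comparison, because the activation you are planning makes fewer CD8+ cells stain for CD161 on their surface. The textbook sequence of surface markers, fixation and then cytokines will give a lower frequency than resting cells show. A producer that looks negative may have started positive.

Take activated and resting cells from one person. In half of each, stain CD161 before you fix. In the other half, wait until you have permeabilized and blocked Fc receptors, then add it with the cytokine antibodies. Waiting reveals more positives in fresh cells from people treated for HIV, though the evidence is scant and your donors may differ.

Use a viability dye, and set the gate with a tube containing everything except anti-CD161. That tube cannot show whether the antibody sticks nonspecifically, so also make sure normally negative cells stay negative.

Now compare activated with resting cells stained alike. Matching surface percentages mean you can keep the textbook sequence. If the surface percentage falls and waiting recovers signal, narrowing the difference with clean negatives, use the later stain and report combined surface and intracellular CD161. In any other case, measure CD161 before you activate.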